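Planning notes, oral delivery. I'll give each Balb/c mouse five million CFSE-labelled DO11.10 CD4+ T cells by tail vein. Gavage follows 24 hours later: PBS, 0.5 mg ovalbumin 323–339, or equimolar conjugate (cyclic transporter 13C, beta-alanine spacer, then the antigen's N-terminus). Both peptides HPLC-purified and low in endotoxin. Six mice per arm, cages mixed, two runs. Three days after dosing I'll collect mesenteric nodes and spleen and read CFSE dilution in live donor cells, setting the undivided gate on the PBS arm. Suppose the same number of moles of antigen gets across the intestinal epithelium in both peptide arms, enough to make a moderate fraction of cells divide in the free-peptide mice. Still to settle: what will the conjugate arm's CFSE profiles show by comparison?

With epithelial transfer fixed as equal, the comparison depends on how much stimulation each absorbed molecule delivers. One concern is that the cyclic transporter could obstruct presentation. However, the I-Ad groove is open at both ends and accommodates extended peptides, while the DO11.10 determinant lies towards the middle and C-terminal part of 323–339. Several flanking residues and the spacer separate it from the ring, so a large loss of recognition is unlikely.

Conversely, capping the N-terminus could slow aminopeptidase attack and prolong antigen availability. A moderate response is not saturated, so a severalfold gain in persistence would show. Yet the conjugate remains exposed to endopeptidases, C-terminal trimming and renal filtration, and any protection in the gut lumen is already covered by the assumption of equal transfer. A modest shift is more plausible than a large one.

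The conjugate profiles should therefore broadly resemble those with free peptide: a residual undivided peak, a similar moderate fraction of divided cells and a similar number of divisions, probably clearest in the mesenteric nodes. PBS controls should remain largely undivided. If the peptide arms do differ, titrating both on DO11.10 cells with splenic presenting cells, and comparing matched intravenous doses, would separate potency and persistence from transport.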